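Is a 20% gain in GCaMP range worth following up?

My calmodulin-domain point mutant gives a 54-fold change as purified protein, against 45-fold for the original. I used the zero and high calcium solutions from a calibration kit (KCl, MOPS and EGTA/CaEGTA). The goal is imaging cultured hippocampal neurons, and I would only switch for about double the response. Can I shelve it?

Not yet, because your kit omits magnesium. Millimolar Mg²⁺ can boost GCaMP's calcium-free baseline severalfold with no change at saturation, and a point mutation can strongly alter that boost. In cytosol, your 20% could become a severalfold lead or a loss.

Add 1 mM free Mg²⁺ to both solutions, allowing for EGTA binding and rechecking pH. Read both proteins at equal concentration, and compare Fsaturated/Fcalcium-free. Check that the order survives at 0.5 and 2 mM. Only a handful of variants have been tested like this, so confirm any advantage side by side in your neurons.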